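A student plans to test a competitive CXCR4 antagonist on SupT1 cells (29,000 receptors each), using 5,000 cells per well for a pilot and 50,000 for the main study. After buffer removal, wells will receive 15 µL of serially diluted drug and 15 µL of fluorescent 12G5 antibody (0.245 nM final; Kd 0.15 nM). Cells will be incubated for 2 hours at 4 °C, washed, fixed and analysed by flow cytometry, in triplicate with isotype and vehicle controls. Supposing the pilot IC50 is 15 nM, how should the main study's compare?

With ten times as many cells in only 30 µL, I first wonder whether the receptors will deplete the antibody or the drug. The pilot has 1.45 × 10^8 receptors per well, which works out to about 0.008 nM, and the main study has about 0.08 nM. That is negligible beside 15 nM of drug, but it is a third of the antibody concentration, so I need to work through its effect.

Assuming one antibody per receptor, the binding quadratic gives about 0.005 nM bound in the pilot, leaving 0.240 nM free and 62% of receptors occupied. In the main study, about 0.046 nM is bound, leaving 0.199 nM free and 57% occupied. So nearly a fifth of the antibody is taken up, but the uninhibited signal per cell falls by only about 7%.

How far does that move the midpoint? Less free antibody makes competition easier, but the drug also releases antibody into solution as it competes, which works the other way. At half the control signal, free antibody is about 0.243 nM in the pilot and 0.222 nM in the main study. Solving for the drug needed gives about 2.64 and 2.71 times Ki, respectively, a rise of roughly 3%. For a twofold shift, I would need receptor concentration to exceed the antibody's, which would take several times more cells.

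I also wonder whether two hours in the cold brings such dilute antibody fully to equilibrium. It may not, which would matter for an absolute Ki. However, both experiments share the same time and temperature, and incomplete binding would lessen depletion, so it should not separate their IC50 values.

I therefore expect essentially the same IC50 in the main study, about 15 to 16 nM, with any shift lost in ordinary assay variation. The student can use 50,000 cells as planned.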